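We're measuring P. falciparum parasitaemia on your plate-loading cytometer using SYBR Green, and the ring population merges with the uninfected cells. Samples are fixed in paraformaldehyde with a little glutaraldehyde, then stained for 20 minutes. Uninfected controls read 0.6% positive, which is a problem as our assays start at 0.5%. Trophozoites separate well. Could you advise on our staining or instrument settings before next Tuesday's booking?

My best bet is glutaraldehyde autofluorescence combined with weak ring staining. Before Tuesday, prepare uninfected and ring-stage samples, stained and unstained, both fixed and live if containment rules allow.

If fixation brightens unstained cells, limit glutaraldehyde to 0.0075% in 4% paraformaldehyde and wash twice in PBS. Stain with SYBR Green I at 1:5,000 for 45 to 60 minutes at 37°C in the dark.

If background appears only with stain, suspect reticulocytes or leukocytes. Use leukodepleted blood and try RNase A (100 µg/ml, 30 minutes) after brief permeabilisation with 0.1% Triton.

Run slowly, gate singlets and plot 530/30 against a red channel, gating rings off the autofluorescent diagonal. Put controls first to exclude carryover, collect 100,000 cells and aim for background below 0.1%. Failing that, stain live, adding MitoTracker Deep Red.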